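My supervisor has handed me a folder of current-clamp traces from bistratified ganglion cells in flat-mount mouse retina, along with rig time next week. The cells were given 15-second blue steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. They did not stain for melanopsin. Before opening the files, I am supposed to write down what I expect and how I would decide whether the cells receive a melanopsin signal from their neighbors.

These traces arise from whatever input the drugs spare. Cones release glutamate in darkness, exciting OFF bipolar cells through GluK1-containing kainate receptors, which 40 μM DNQX may only partly block. Light removes that excitation. I therefore expect a small, maintained hyperpolarization, then recovery and perhaps a burst at lights-off. None of that requires coupled neighbors.

A nearly flat trace is my prediction only with the GluK1 antagonist ACET present, so next week I will add it at 1 μM. I will record control, L-AP4, the full trio, and the trio plus ACET, repeating the long steps between about 11 and 13.5 log photons/cm²/s. My measure will be the lower envelope in the final five seconds relative to baseline, with offset assessed separately. A slow depolarization that survives ACET and strengthens with brightness would justify tracer experiments.

Other labs' findings are mixed, and my cells may differ from the one type known to leak. Population spiking could overlook it, so I will check voltage, including equally long recordings without ACET.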